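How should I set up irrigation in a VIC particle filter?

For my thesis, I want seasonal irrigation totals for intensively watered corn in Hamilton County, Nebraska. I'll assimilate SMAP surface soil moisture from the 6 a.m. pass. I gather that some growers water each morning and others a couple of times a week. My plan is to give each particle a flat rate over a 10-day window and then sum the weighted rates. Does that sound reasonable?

SMAP senses how wet the topsoil is as it passes, which depends on when water arrived as well as how much. In VIC for your kind of cropland, pulses leave wetter 6 a.m. soil than an equal flat supply, so your filter will favor overwatered particles. Expect roughly 50% too much for daily morning watering and a third too much for twice-weekly watering, even with excellent weekly correlation.

Results are mixed across labs, so test your configuration. Run the same total flat and on each candidate schedule, averaging moisture at overpass times. Change the total once to get S = Δmoisture/Δirrigation. If the response is roughly linear, your error is (scheduled moisture − flat moisture)/S.

Also lengthen your windows to about 24 days. That reduces bias from noise, though it won't fix timing. Check for a SMAP–VIC offset over comparable dryland too.

If the timing error is small enough for your thesis, stay with flat rates. If not, ask growers for their days and hours and build those into the particles, which typically leaves about 15% bias or less. If nobody can tell you, retrieve under each plausible schedule and report the range.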